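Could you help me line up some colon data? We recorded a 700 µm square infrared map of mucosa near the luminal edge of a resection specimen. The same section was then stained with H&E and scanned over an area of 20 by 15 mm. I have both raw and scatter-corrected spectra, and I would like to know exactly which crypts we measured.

First label background in both images, using raw integrated absorbance and near-white stain pixels, and cluster the remaining tissue at matched pixel size. That label alone is insufficient, because mutual information (MI) still rewards mucosa lying on glass and drifts toward background.

Instead, pick the position with the highest restricted mutual information, MI + m·log₂(0.75) + b·log₂(1 + 0.25m/b), with MI in bits. The fraction m is background in just one image, and b is background in both. When b = 0, omit the final term. This softly penalizes tissue on glass while letting tissue clusters pair freely. Finally, confirm that m is small and the crypts coincide.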